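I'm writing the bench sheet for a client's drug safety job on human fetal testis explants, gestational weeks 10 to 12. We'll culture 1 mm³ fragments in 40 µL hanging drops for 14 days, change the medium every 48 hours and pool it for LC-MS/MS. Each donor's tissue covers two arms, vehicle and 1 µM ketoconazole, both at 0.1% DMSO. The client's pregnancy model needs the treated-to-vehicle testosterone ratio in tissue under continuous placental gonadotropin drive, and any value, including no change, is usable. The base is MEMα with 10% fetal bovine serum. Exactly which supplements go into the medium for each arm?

We can start with the ordinary hanging-drop supplements: glutamine, pyruvate, nonessential amino acids, insulin-transferrin-selenium and antibiotics. Those maintain the tissue, but our client wants a ratio under placental drive. At 10 to 12 weeks that means hCG acting on Leydig cells, and bovine serum won't supply it. Without it we might still measure testosterone and get a tidy ratio, but it would describe unstimulated tissue. With only two arms, both need hCG.

Could two weeks of exposure desensitize the cells? Fetal Leydig cells are relatively resistant to that, and continuous exposure is what we're modeling anyway. About 0.1 IU/mL gives a reasonable stimulus on the scale of fetal circulating levels, which are far below maternal ones. Replacing it every 48 hours should maintain the drive. Stimulation might shrink or enlarge ketoconazole's apparent effect, but since any ratio is usable, we have no reason to tune the medium for sensitivity.

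Serum will bind some ketoconazole, so our result refers to a nominal 1 µM in the specified medium. Its background testosterone should be small beside stimulated output, and its lipoproteins supply cholesterol, so we need neither stripped serum nor added precursors. LC-MS/MS distinguishes testosterone from steroids accumulating upstream of the block, and our DMSO is already matched.

For both arms, we'll supplement MEMα/10% FBS with 2 mM L-glutamine, 2 mM sodium pyruvate, 1× nonessential amino acids, 1× insulin-transferrin-selenium, 100 U/mL penicillin, 100 µg/mL streptomycin and 0.1 IU/mL hCG, from plating and at every change. Vehicle gets 0.1% DMSO, and treated gets 1 µM ketoconazole in 0.1% final DMSO. We can be confident about including hCG, and reasonably sure of the dose.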